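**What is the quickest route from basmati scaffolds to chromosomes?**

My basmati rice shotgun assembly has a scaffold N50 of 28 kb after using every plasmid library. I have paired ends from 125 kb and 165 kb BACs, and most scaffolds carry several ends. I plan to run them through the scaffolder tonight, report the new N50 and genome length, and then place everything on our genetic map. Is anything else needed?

Tonight's run would probably overstate your genome length badly and put neighboring scaffolds in different super-scaffolds. Your BACs reach four to six scaffolds away, so even with many ends per scaffold, you get chains threaded through each other, each leaving gaps for sequence the others hold. N50 won't reveal that.

Treat medium-range linking as a prerequisite. You can do it with a public, independently assembled genome of a close rice cultivar. A draft in many pieces works because the two assemblies seldom break at the same spots.

Align them, choose an identity threshold from single-copy regions, and chain strong hits into unique anchors, tolerating small repeat gaps. Where your scaffolds sit consecutively on one of the relative's, join them if at least two pieces of evidence agree. Copy only order, orientation and rough distances, so every base remains basmati. Then add the 125 kb library, the 165 kb library and finally the map.

Before reporting, compare span with expected genome size, and plot genetic against physical positions to catch places where basmati is arranged differently.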